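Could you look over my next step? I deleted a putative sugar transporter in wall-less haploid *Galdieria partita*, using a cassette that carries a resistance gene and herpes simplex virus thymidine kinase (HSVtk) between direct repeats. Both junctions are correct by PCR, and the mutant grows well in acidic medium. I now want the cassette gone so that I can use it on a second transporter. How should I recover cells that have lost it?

Most people would reach for ganciclovir, and here you should. Drug choice becomes a problem in *Cyanidiococcus*, where ganciclovir barely restrains HSVtk carriers and 5-fluoro-2′-deoxyuridine is used instead. Your alga is *Galdieria partita*, in which ganciclovir works, so there is no reason to switch.

Withdraw the selection antibiotic and apply your normal *Galdieria* ganciclovir treatment, with wild-type and untreated controls alongside. Clone the survivors, verify excision with flanking and cassette-specific primers, and check that antibiotic sensitivity is back. Then move on to the second transporter.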